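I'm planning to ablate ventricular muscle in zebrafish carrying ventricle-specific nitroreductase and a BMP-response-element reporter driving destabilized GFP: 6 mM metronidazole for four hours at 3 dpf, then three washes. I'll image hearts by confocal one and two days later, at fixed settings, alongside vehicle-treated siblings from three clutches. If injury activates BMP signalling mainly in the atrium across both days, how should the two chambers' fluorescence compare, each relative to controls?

I start with what this reporter needs. BMP response elements were characterised in cultured mammalian cells, and they rely on Smad1/5 signalling in living cells that can transcribe, translate and degrade GFP. Zebrafish conserve that pathway, and the larval heart is accessible to confocal imaging. The atrium lacks nitroreductase, so its cells should remain able to report normally.

Could the indirect readout put the signal in the wrong place or on the wrong day? That would take a lag or persistence approaching the 24 hours between observations. Destabilized GFP appears and decays over roughly hours, even allowing for the lower temperature of fish, and the supposed activation lasts across both days. GFP also stays in the cells that make it. Some atrial cells can migrate into the injured ventricle, but I would expect them to add signal near the atrioventricular canal without reversing the overall pattern.

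The ventricle meets the assumptions less well, because much of its muscle is dying. Cell loss could lower total fluorescence, while shrinkage and autofluorescent debris could create bright patches. This matters for interpreting a modest ventricular change, but it is unlikely to mimic or hide a clear rise in intact atrial wall. I would measure background-subtracted intensity in viable wall, which also avoids counting the enlarged lumen of a dilated atrium.

So I expect atrial fluorescence to be clearly above that of vehicle-treated sibling atria at both one and two days after treatment, or 4 and 5 dpf. The ventricle should show a smaller increase or none relative to control ventricles, and may fall below them where ablation is extensive. The injured-to-control ratio should therefore be higher in the atrium on both days, whichever chamber is brighter at baseline.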